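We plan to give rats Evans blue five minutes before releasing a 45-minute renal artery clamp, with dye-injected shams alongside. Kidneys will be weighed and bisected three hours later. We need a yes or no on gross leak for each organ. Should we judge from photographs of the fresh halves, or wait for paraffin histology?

Whenever colour stands in for a protein, I ask what happens to the specimen before anyone looks. A tint that is obvious in bulk can vanish in a processed slice, possibly because light crosses so little material or because solvents remove the dye. That matters in thin kidney sections, where leaked Evans blue can be invisible and locating albumin takes immunostaining.

You, however, want one verdict per organ, and a fresh half has been neither sliced thin nor processed. Use the photographs. Take them at harvest under constant lighting, and call a kidney leaky when its parenchyma is blue. Shams should show blue vessels against pale cortex. Gross leak is a job this dye does well.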